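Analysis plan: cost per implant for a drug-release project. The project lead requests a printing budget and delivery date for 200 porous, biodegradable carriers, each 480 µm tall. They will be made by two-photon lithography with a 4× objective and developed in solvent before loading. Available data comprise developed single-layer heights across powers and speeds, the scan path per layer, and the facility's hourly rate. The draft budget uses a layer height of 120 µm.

Single-layer heights from low-magnification optics can exceed the usable layer spacing about fivefold, because geometric overlap does not ensure that a stack withstands development. A budget built on them could buy several times too few layers and yield shrunken, distorted or missing carriers. As this factor is poorly tested across materials, costing will follow calibration.

Blocks measuring 100 × 100 × 480 µm will be printed at spacings of 10–100 µm in 10 µm increments, across exposures that single layers survive. Hatching, substrate preparation and development will match production. Side images will provide survival, shape and the ratio of actual to design height. The largest spacing consistently giving intact blocks near unity will be adopted. No scenario will assume that higher power or slower scanning permits a wider one.

Savings will come from the fastest speed, v, at which those blocks still pass. With N layers at the adopted spacing and path length L per layer, time per carrier is NL/v plus overhead. Multiplying by 200 gives instrument time, and hence cost and delivery date. One carrier will be imaged before and after development before we quote.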